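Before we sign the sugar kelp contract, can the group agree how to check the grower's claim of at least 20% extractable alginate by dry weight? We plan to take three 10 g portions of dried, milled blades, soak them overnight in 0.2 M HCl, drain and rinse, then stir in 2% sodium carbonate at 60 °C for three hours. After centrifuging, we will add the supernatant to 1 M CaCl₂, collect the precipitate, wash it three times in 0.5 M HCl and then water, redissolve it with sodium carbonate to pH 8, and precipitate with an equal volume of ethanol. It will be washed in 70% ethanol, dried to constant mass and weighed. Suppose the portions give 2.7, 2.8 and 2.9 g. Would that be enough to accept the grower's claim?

Your portions would give yields of 27, 28 and 29%, so the question is whether enough of that mass could be something other than alginate. Even in the lowest portion, 0.7 g of the 2.7 g, about a quarter, would have to be foreign material to bring you down to the claim.

I would look first at the other kelp constituents. The acid soak removes much of the mannitol, salt, laminarin and fucoidan, and centrifuging removes the cellulose debris. Calcium precipitation then selects for alginate, leaving most remaining soluble material behind. Some protein and phenolics may follow it, but a quarter of the product is implausible after that sequence.

Then there is what you add yourselves. Calcium chloride meeting a carbonate extract will precipitate calcium carbonate, which would inflate the yield badly if you weighed it at that stage. But your three acid washes dissolve it and strip calcium from the alginate, and the water wash removes the resulting salts. Redissolving only to pH 8 leaves little excess carbonate, and the 70% ethanol wash reduces residual salt further. Drying to constant mass deals with retained liquid.

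Could you and the grower mean different substances? You will weigh sodium alginate, the usual commercial form, whereas the claim might refer to alginic acid. The residue masses are about 198 and 176 respectively, so your lowest result would become 24%, which still passes with room for modest impurity. The dry weight basis does not threaten the conclusion either. Any moisture left in the milled blades means you started with less than 10 g of dry matter, so you would be understating the yield, as you would through incomplete extraction or transfer losses.

Finally, the portions agree to within one percentage point of their mean, which is small beside the margin. Alginate content does vary between harvests, so the result speaks for the material you sampled.

Yes, run the method as written, and if you get those weights, accept the claim for that lot. I would be highly confident that it contains at least 20% extractable alginate.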